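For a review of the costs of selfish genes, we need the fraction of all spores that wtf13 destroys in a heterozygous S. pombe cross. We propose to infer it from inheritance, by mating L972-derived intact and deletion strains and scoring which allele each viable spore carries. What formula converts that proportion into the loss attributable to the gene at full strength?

A quick calculation could put the loss at zero for a gene able to destroy over two fifths of the spores.

Half of all spores inherit wtf13 and are protected. If a fraction L of all spores dies, all from the other half, transmission among survivors is T = 0.5/(1 − L). Hence L = 1 − 1/(2T).

This counts only deaths that no other antidote prevents. Some supposedly isogenic stocks carry wtf18-2, a spontaneous antidote-only allele that rescues spores inheriting it. Without it, T approaches 0.9 and L approaches 0.44. With it in the driver parent only, T is about 0.75 and L about 0.33. With it in both, T is about 0.5 and L about zero. The count alone cannot separate weak killing from rescue.

So amplify wtf13 and its closest antidote-only paralogs from both actual parents with unique flanking primers, and Sanger-sequence the whole genes. Compare their last exons with the reference and driver for shared tracts, repeat counts and C-terminal residues. Delete wtf18-2 wherever present, then cross and calculate L from that T.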